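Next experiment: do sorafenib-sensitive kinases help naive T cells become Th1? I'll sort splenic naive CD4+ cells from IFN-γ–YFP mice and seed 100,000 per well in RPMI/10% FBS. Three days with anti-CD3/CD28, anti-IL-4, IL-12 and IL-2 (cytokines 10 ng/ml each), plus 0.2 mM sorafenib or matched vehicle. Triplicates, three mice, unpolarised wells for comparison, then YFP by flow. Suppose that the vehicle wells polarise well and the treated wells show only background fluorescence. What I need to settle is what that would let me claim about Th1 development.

Let's follow the signal from the start. A naive cell must survive, respond to CD3/CD28, grow, interpret IL-12, transcribe the IFN-γ locus, make YFP and retain it until it reaches the cytometer. Failure at any step gives us background fluorescence.

Now we follow the drug. Our 0.2 mM is 200 μM, whereas sorafenib typically impairs T-cell activation and survival at roughly 10 μM, give or take a few fold. Some will bind albumin, and some will probably precipitate because it is so poorly soluble. Could those losses protect the cells? They would have to remove well over nine tenths of the effective exposure. The usual toxic range already reflects serum-containing medium, and precipitate would keep the solution saturated. We should expect mitochondrial damage, inhibited translation and extensive death over three days.

Next we follow the reporter. Cells that die early never make YFP, and those that lose membrane integrity later leak it. They then either count as negative events or disappear into the debris gate. A viability dye would expose this, but gating on a few survivors would not rescue the interpretation, since they may never have activated or divided. Matched vehicle controls only for solvent, and unpolarised wells only give us the baseline.

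So we could claim essentially nothing about Th1 development: the blank wells would most likely contain dead or dying cells. We should first check whether 0.2 μM was intended, then titrate from roughly 0.1 to 10 μM with constant DMSO, measuring absolute live counts, CD25, division, T-bet and YFP. Reduced YFP and T-bet among viable, activated cells at matched division numbers would support an effect on differentiation. Assigning that effect to a particular kinase would still require unrelated inhibitors or genetic tests.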